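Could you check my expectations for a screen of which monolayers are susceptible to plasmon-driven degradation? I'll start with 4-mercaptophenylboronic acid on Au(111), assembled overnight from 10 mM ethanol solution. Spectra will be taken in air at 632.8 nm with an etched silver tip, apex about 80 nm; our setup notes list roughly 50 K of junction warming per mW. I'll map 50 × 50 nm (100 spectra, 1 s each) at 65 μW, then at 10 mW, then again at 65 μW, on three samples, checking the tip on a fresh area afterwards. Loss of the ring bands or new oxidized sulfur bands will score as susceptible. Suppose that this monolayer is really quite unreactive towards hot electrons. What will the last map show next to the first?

The signal comes from molecules held to gold by sulfur, so their fate can be followed through the three maps. At 65 μW, the stated coefficient gives about 3 K of warming, and the first map should show an intact monolayer. At 10 mW, it gives about 500 K, putting the junction near 800 K, or roughly 520 °C.

Thiolate monolayers on gold disorder and desorb at roughly 100 to 250 °C. The molecules can therefore leave or decompose without any hot-electron chemistry. Some sulfur may oxidize in the hot air, and some fragments may remain as carbon or transfer to the tip. Oxidation need not be efficient to mislead, because loss of ring bands alone scores as susceptible.

The coefficient is approximate, and the gold may stay cooler than the tip, but the warming would have to be about five times smaller for the layer to be reasonably safe. With pixels only 5 nm apart, exposures overlap, and little recovery is expected before the last map.

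Such heat could also reshape the silver apex and weaken every band. The fresh-area check would reveal that, but a healthy tip would only confirm local damage, without identifying its cause.

The last map will most likely show greatly weakened or absent ring bands, possibly with broad carbon bands near 1350 and 1580 cm⁻¹ and some oxidized sulfur. The unreactive monolayer would be falsely scored as susceptible. The exposure should be reduced to about 0.5 to 1 mW (25 to 50 K of warming), lengthened if necessary, and compared with a sample heated equally in the dark.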